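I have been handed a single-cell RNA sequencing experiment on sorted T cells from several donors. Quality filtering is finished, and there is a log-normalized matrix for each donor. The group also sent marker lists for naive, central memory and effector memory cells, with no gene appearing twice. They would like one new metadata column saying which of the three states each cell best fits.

Most people would run `score_genes` three times and keep the largest value. That assumes the scores share a zero, and they may not. The function draws controls from 25 expression bins, and the highest bin covers an enormous range. Markers near its top get controls that are too weak, while those lower in it get controls that are too strong. Each list ends up with its own offset, even without shared genes, and among such similar states one list can win nearly everywhere.

I will therefore start with Adjusted Neighborhood Scoring (ANS), which matches controls closely to each marker.

1. I pool all donors, since separate scoring would change the controls and amplify batch differences.
2. I sort all genes by mean log-normalized expression in the pooled cells.
3. With a control size of 100, I drop markers among the 50 most expressed genes, which cannot be matched. If few markers survive, I extend the list or use a smaller control size, excluding only the top half that number of genes.
4. For each signature, I remove its genes from the ranking and average the gene means in every window of 100 consecutive genes.
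5. I give each marker the window whose average is nearest its own mean. This is the step that addresses the offset.
6. In each cell, I subtract the mean expression of those controls from the marker's expression, then average over the signature.
7. I assign the state with the largest score.

Each score should average about zero over all cells. I will also plot scores within independently derived clusters, where a universal winner would suggest a remaining offset. When I return the column, I will explain that the labels are relative to this mixture of cells and do not prove that all three states are present.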